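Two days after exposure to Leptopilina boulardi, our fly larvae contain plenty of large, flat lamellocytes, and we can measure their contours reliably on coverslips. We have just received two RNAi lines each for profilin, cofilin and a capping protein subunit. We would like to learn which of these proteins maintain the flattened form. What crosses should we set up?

Cross every line to Tep4-Gal4 at 25°C, adding Cdc42 RNAi as the positive control and luciferase RNAi as the negative control.

To see why, suppose synthesis stopped completely when a hairpin appeared. Ignoring growth and division, the fraction of protein left after time t would be (1/2)^(t/h), where h is its half-life. Incomplete silencing leaves more. You therefore want long, strong expression, yet differentiation allows only about two days. Tep4-Gal4 is already on in progenitors and stays on in lamellocytes, where it exceeds the late-starting atilla-Gal4. The timing benefit is reasoned rather than separately demonstrated, so stain for each target where possible. Lamellocytes should lose the signal while nearby plasmatocytes keep it.

Next, depletion alters a contour only if the contour depends on that protein. Losing Cdc42, Rac2 or Frl makes lamellocytes stellate. Losing WAVE or Arp2/3 does not, so neither can show that the screen works.

Finally, stellate cells have extra edge for their size, so score 4π × area / perimeter². Count dorsal ruffles too, because capping protein depletion increases them without altering the contour.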